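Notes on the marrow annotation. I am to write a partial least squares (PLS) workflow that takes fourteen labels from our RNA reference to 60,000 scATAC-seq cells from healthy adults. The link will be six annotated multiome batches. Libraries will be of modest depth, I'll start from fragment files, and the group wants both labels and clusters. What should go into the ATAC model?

Whatever I choose has to be readable in one lightly sampled cell. A feature can be highly specific and still be of little use if it's hardly ever detected. A sum of several such features is blunter, but turns up more reliably.

Peaks are the specific, seldom-seen option. Nothing about the bridge forbids them, but I'd risk extra wrong labels and muddier clusters. Gene activity tends to do better on both counts in marrow, probably because it's less sparse. For fine types, the support comes only from clustering.

So I'll use gene activity: gene body plus 2 kb upstream, built and normalized identically for bridge and query. I'll code the labels as +1 and −1 and fit PLS on normalized reference RNA, cross-validating from a start of fourteen components. The rescaled bridge scores stay continuous, and a second PLS model learns them from gene activity. Each query cell gets its highest rescaled score's label, and I'll zero negative scores before clustering. Finally, I'll cycle through the six batches as bridges, predicting the rest from ATAC alone, to see whether gene activity beats peaks on average per-type error.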